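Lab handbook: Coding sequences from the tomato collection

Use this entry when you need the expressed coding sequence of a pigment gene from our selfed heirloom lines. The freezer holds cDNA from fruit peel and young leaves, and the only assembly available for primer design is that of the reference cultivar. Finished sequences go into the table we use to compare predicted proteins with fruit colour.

Recording the majority clone from one PCR could assign a line its minor protein. Homozygous plants can carry duplicated first exons whose different 5′ UTRs make their transcripts amplify very unequally.

1. Search the reference for extra exon copies, including many kilobases upstream. Copies that match there may differ in heirlooms.
2. **Order two non-overlapping 5′ UTR forward primers at the outset**, one beside the start codon and one farther upstream. Run each separately with a common 3′ UTR primer on every line, because even a strong band can be biased.
3. Keep peel and leaf apart, since copies can differ in expression. Clone all product sizes to retain longer UTRs.
4. Sequence about twelve clones per reaction and count them separately. Pooling would conceal disagreement.
5. Sort by coding sequence and UTR together, since a variant with its own UTR suggests another copy. Check singletons against the other primer's clones.
6. Enter one sequence only if both primers support it and nothing else recurs except splice variants. Otherwise, sequence the locus and upstream region to identify each transcript's copy or allele, then enter all confirmed forms.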